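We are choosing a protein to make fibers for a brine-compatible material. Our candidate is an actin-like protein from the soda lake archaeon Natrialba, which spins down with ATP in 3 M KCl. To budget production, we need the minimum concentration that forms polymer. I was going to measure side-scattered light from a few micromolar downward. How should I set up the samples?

Scattered light comes mainly from large assemblies, so a halophilic actin can spin down yet look like buffer. First try your strongest sample with and without 17.6% PEG 8000, which probably bundles filaments. That dose comes from one protein, so check that ATP raises the signal, ADP does not, and no salt crystallizes.

If PEG is needed, include it throughout. Incubate dilutions with 3 mM MgATP for three hours at 37 °C, subtract matched blanks, and find where intensity starts rising. Confirm this apparent threshold by PEG-free pelleting before budgeting.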